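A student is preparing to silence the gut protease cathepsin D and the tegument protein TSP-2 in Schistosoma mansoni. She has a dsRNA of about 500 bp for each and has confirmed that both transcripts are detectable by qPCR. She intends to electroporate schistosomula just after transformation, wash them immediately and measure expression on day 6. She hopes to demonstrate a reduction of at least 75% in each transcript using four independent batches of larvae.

Question 1. Is she likely to reach her goal?

She is not. Cathepsin D will probably fall by 0–15%, and TSP-2 by about half. Long dsRNA silences these young larvae mainly while they sit in it, plausibly because ingestion starts almost as soon as they transform. Washing cuts that exposure short. Left soaking, they should lose more than 75% of both transcripts, even without a pulse.

Question 2. How should she set up and check the experiment?

She should incubate about 400 unpulsed larvae for six days in 1 ml containing 30 µg/ml dsRNA. The medium should be Basch Medium 169 with 5% serum, because survival in RPMI is poor. Raising the dose offers little benefit, and she should never exceed 90 µg/ml.

Support for this approach comes from few genes and one pulse setting, and other laboratories have had mixed outcomes. She can check it for each gene with four arms: a soak alone, a pulse followed by a soak, a pulse followed by washing, and a pulse before dsRNA addition. Each needs an irrelevant-dsRNA partner. The washed arm estimates the pulse's own contribution.

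Her qPCR primers must lie outside the dsRNA region, as template DNA can survive DNase and conceal knockdown. She should also measure untargeted transcripts and, where possible, protein activity, because appearance may not change.

Question 3. Will four batches be enough?

That depends mostly on delivery. From her pilot, she takes the fractional knockdown k and the standard deviation s of paired ΔCt differences. She calculates d = −log2(1 − k), then n ≈ 8(s/d)² + 2 for 80% power at two-sided 5% significance. If s is 0.5, three or four batches will distinguish 75% knockdown from no effect, but 15% requires almost forty. She should settle delivery before adding batches.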